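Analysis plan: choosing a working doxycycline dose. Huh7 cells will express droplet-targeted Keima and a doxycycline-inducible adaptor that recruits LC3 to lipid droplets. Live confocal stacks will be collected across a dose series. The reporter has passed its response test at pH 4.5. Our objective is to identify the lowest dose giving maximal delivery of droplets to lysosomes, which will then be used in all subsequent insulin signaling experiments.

A delivered droplet scores positive only if its lysosome is sufficiently acidic, and heavy lipid delivery can erode that acidity. Falling sensitivity could thus create a false plateau at high doses, undetected by the pH 4.5 test. Because support comes largely from uncalibrated dyes in cell lines, we will measure sensitivity at every dose.

**Scoring.** Background-corrected I560/I440 will be compared with a single cutoff, the 99th percentile in neutralized cells. An expression-matched adaptor lacking LC3 binding will provide the baseline.

**Primary outcome.** Lipid-stained droplets will be classified by three-dimensional enclosure within tagged LAMP1, without requiring LysoTracker signal. With s, b and p denoting the above-cutoff fractions of enclosed, free and all droplets, we will plot (p − b)/(s − b) against dose. Enclosure counts will replace this estimate wherever s approaches b. Uniformly high s will justify plain thresholding.

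**Export.** We will measure surface LAMP1 on unpermeabilized cells, and cellular and medium triglyceride after about six serum-free hours.

**Decision.** We will accept a plateau only if it survives correction and export has also stopped rising, since images capture only droplets still present.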